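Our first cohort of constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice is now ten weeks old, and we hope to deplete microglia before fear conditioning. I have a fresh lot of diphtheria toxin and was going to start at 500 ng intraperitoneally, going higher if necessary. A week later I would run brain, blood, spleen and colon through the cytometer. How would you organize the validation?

Add lung, lower doses and a 24-hour harvest. Interstitial macrophages in adult lung actively express Tmem119 and Cx3cr1, so expect 50 ng to remove most of them while sparing microglia, which respond at around ten times that amount. After a low dose they rebound in about a week. Your tissue list would miss the loss, and your timing could too.

1. Check both genes in whole-body expression data and collect any additional organ with cells expressing the pair.

2. Give single injections of 0, 50, 150 or 500 ng, and also treat littermates without the receptor. Go higher only if microglial loss is inadequate.

3. Take brain and peripheral organs from the same animals on days 1, 3 and 7, and at the planned conditioning time.

4. Among live CD45-positive lung cells, set aside F4/80-positive, CD11c-high alveolar macrophages, whose abundance can hide depletion. Then obtain absolute counts of low-side-scatter cells positive for CD11b, F4/80 and CD64.

The tenfold gap is approximate, so rely on your own counts for this lot. If every dose that reduces microglia also affects lung, include a behavioral group given a low dose confirmed to deplete lung cells and spare microglia throughout testing.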